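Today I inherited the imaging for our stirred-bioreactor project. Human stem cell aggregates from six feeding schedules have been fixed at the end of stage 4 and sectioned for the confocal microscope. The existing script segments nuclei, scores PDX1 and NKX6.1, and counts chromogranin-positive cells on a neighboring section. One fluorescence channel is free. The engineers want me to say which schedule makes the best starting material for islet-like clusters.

That spare channel should go to CDX2, on the same section. Any schedule lacking BMP inhibition could produce nuclei that score as pancreatic while expressing intestinal genes, a warning of weak endocrine output that sparse chromogranin won't dispel. My script needs three-marker nuclei divided by all PDX1+/NKX6.1+ nuclei, since whole-aggregate brightness would mix in NKX6.1-negative neighbors. Even then, I can't name a winner from images. Early, brief LDN193189 can reduce CDX2 without the yield gain that prolonged Noggin can bring. I'll request matched inductions, including our current schedule, and compare C-peptide+/NKX6.1+ counts.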